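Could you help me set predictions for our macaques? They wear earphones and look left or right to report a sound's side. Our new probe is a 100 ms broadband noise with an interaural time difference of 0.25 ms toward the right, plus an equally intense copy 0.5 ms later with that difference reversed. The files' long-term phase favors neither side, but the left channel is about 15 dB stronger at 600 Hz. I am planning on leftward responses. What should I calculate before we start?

A delayed copy creates level differences that vary with frequency, so 600 Hz cannot decide this. Plot 2|cos(πf(D+T))| for the right ear and 2|cos(πf(D−T))| for the left across all frequencies f, using delay D and interaural difference T. Your stronger ear alternates, so provisionally predict right. The overlap itself favors the lead, plausibly because timing counts most during rising within-band envelopes. Add a 0.25 ms delay, where level differences agree and should pull left. These expectations come from limited human evidence, so check both conditions using probes rewarded regardless of choice.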